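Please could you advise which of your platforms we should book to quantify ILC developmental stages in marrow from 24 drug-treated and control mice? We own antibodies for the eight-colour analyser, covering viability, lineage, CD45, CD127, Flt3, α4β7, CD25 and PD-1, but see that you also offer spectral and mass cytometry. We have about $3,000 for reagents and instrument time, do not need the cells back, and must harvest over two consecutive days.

Please book the eight-colour analyser. Your panel covers most stages, and your budget is better spent on three extra antibodies and collecting enough events. Spectral cytometry would be worthwhile if you also need PLZF, GATA3, TCF-1 or mature subsets in the same tube, but new antibodies and optimisation could take most of your funds. Mass cytometry is slower, loses more of these rare cells and would probably exceed the budget.

Within live, CD45-positive, lineage-negative, CD127-positive singlets, common lymphoid progenitors are Flt3-positive and α4β7-negative. The Flt3-negative, α4β7-positive fraction then divides into PD-1-high, CD25-negative ILC precursors, CD25-positive ILC2s (often called ILC2 precursors), and a mixed double-negative population. Check that your lineage cocktail contains NK1.1, or a suitable NK marker for your strain, to exclude NK cells and ILC1s.

That gate undercounts late ILC2-committed precursors, because α4β7 falls as IL17RB appears. To count them, run a second tube replacing CD45, α4β7 and CD25 with IL17RB, IL18Rα and ST2, which also catches CD25-negative ILC2s. Gate lineage-negative, CD127-positive, Flt3-negative cells, then ST2-negative, IL18Rα-positive cells, since IL18Rα persists through commitment. ILC precursors express PD-1 alone, early committed precursors both PD-1 and IL17RB, and late ones IL17RB alone. Check that these gates hold in treated mice.

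Harvest six treated and six control mice each day, alternating groups and keeping the interval since the last dose constant. Take both femurs and tibias, count the cells, and stain about 10 million per tube after Fc blocking. Aim to acquire 3 to 5 million, or enough for at least 100 events in the rarest gate and a counting error of about 10%. Run samples fresh with the same bead-checked settings, and include day in the analysis. Report absolute numbers as well as frequencies, since the drug may change marrow cellularity.

Allow about four hours of instrument time per panel per day, plus two beforehand for a pilot on a spare mouse, with fluorescence-minus-one controls for CD127, Flt3, α4β7, PD-1 and the new markers. Assuming $50 to $100 an hour, subject to the current rate, that is $900 to $1,800, leaving at least $1,200 for beads and antibodies.

If the pilot gives too few precursors, add magnetic lineage depletion and count before and after it. If same-day acquisition proves impractical, fix both days' stained samples identically and run each the following morning, having tested fixation in the pilot.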